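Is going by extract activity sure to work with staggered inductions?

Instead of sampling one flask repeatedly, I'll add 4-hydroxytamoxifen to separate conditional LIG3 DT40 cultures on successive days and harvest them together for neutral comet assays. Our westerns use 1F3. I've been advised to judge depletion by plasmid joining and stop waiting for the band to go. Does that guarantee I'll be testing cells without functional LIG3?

It is the right default, but it doesn't guarantee complete loss inside cells. Staggering changes nothing, provided you count from each flask's own induction. In this system, extract joining collapses by days 2 to 3 with the band still evident, and apoptosis follows around day 4. Why the band lasts longer is unsettled.

Results do differ among labs, so split your day 0, 2 and 3 extracts between a blot and a joining reaction. Use 0.5–2 µg extract and 50 ng linearized plasmid for an hour at 25°C, alongside diluted uninduced extract. Expect day 3 material to show a band yet fail to join even at 5 µg, until you supply 5 ng purified LIG3β. Matching declines would mean your blot is adequate, while continued joining calls for checking excision and assay specificity.

Back up your comet conclusion with nulls kept alive by another mitochondrially targeted ligase, which may itself influence repair. For the main comparison, induce your flasks 72 to 84 hours before the shared harvest.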